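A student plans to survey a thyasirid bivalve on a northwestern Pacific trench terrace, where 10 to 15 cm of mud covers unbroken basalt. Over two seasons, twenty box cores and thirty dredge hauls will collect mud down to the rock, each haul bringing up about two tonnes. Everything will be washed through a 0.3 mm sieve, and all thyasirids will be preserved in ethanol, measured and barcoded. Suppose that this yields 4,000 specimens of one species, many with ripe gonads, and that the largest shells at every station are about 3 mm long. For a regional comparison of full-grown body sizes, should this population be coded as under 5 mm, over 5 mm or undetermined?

A collection containing only small shells can mean that the animals stay small, or that the larger ones were missed. For thyasirids, the most serious way to miss them is by sampling too shallowly, because some burrow well below the reach of ordinary gear. Here, though, the mud is only 10 to 15 cm thick and is collected down to unbroken basalt. These clams cannot burrow into rock, so there is no deeper layer in which large adults could hide.

Next, consider whether the specimens could all be youngsters. Ripe gonads in many of them rule out a purely juvenile collection. Maturity alone does not prove that growth has finished, since bivalves often keep growing after they first breed. The stronger evidence is that 4,000 animals, collected over two seasons, reach the same ceiling at every station. If they commonly grew beyond 5 mm, you would expect at least some shells of 4 mm along the way. Large adults living in scattered patches are also unlikely to escape twenty cores and roughly sixty tonnes of dredged mud.

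Finally, think about whether handling could remove the large ones. A 0.3 mm sieve loses only the tiniest juveniles, which has no effect on the maximum. Dredging can break thin shells, but it would hardly destroy every large individual while sparing thousands of small ones, and the gentler box cores would have to miss them too. Ethanol shrinks soft tissue, but does not appreciably shorten a shell. Barcoding guards against mixing up species.

Code this population as under 5 mm. The survey reaches the whole depth of its habitat and includes plenty of adults, so you can be very confident that full-grown size on this terrace is about 3 mm.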